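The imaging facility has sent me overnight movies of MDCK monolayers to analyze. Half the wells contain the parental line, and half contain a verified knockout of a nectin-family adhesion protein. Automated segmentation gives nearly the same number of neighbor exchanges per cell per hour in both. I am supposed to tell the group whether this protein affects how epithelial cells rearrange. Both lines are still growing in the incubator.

What strikes me is that no well contains a knockout cell touching a parental cell. An exchange pits junctions against one another, so removing adhesion from all of them might change little. Unequal loss is the missing condition.

I will label the knockout line and seed it among parental cells to get single cells and small patches, with labeled parental cells as a mixing control. For each quartet with a shrinking junction, I will log the genotypes of its members and of the ring around it. That ring could matter even if the central junction shows no staining.

A well-wide average would blur the answer. I will therefore group events by knockout cells in the separating pair, the joining pair or the ring, distinguishing one from both in each pair. After the time parental exchanges need, I will count unchanged, four-way, completed and abnormally sorted outcomes. Each group's defective fraction gets compared with all-parental neighborhoods in that well and with pure knockouts.

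The idea rests on limited fly evidence, so it may not hold here. If every well-sampled group behaves normally, I can give a much firmer no.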